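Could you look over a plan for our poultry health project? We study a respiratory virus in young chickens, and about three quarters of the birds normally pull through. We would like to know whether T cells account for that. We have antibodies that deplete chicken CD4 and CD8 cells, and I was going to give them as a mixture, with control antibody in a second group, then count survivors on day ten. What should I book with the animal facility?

Book space for four simultaneous groups and about three weeks. Give control antibody, anti-CD4 alone, anti-CD8 alone, or the mixture, with enough birds to detect effects of each antibody alone. Removing one subset can be deadlier than removing both, so the mixture could falsely reassure you. Maintain depletion, record weights daily, and measure virus in survivors' tissues at the end, because T cells may matter chiefly for resolving disease. The warning comes from one immunodeficient mouse model, and other mouse results differ. Compare survival, recovery, and clearance across your groups to see what holds in chickens.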